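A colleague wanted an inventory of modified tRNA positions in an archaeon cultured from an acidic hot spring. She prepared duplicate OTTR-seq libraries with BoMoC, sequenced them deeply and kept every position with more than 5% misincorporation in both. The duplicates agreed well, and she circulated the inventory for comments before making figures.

Raise the cutoff to 10% at G and C, leaving 5% for A and U. Unmodified G and C often exceed 5% under this protocol. That error is systematic, so duplicates reproduce it and deep coverage can make it significant.

High-confidence sites should exceed their cutoff and reach Benjamini–Hochberg adjusted p < 0.05 when tested against the 75th percentile of rates for the same base. Retain weaker significant sites as moderate-confidence candidates. Because these cutoffs are empirical, plot rates by base and check that most background falls below them.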